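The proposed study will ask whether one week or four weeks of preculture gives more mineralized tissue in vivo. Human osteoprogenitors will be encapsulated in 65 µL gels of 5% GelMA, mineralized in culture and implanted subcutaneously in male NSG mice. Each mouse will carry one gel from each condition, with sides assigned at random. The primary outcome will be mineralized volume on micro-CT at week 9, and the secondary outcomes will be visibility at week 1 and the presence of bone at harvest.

**Condition for the primary comparison.** Both arms will receive BMP-2 at implantation. Without it, mineralized GelMA carrying human osteoprogenitors loses its mineral under mouse skin and forms no bone. The signal lasts about three weeks and is absent after about five, a timing based on limited observation. Implanting the gels straight from culture would thus leave two blank readings to compare at week 9.

**Preculture.** All gels will spend their first three days in growth medium with 9 mM calcium chloride, 4.2 mM dipotassium phosphate, 100 µg/mL osteopontin and 25 mM HEPES. Osteogenic medium will follow, to a total of one or four weeks. This treatment makes BMP-2-loaded gels detectable by week 1, but does not preserve mineral by itself.

**Implantation.** Each gel will be loaded with the starting dose of 22.5 µg BMP-2 in 40 µL fibrin glue. BMP-2 recruits and differentiates progenitors, inducing bone at a site that normally forms none.

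**Imaging.** Mice will be scanned at baseline and at weeks 1, 3, 5, 7 and 9. Acquisition settings and the mineral threshold will be fixed in advance, and the analyst will be blind to condition. Mineralized volume will be the number of voxels above threshold within the implant region, multiplied by voxel volume. It is expected to grow for about two months.

**Interpretation.** Bone and marrow will be identified in sections, since CT alone does not establish bone. The bone will be described as a human-mouse hybrid with a mouse-derived shell. Whether the cultured mineral survives within it is unknown, so final volume will not be reported as mineral retained.

**Decision.** For each mouse, the week 9 volume of the one-week gel will be subtracted from that of the four-week gel. We will adopt four weeks of preculture if the 95% confidence interval for the mean difference lies above zero, and otherwise use one week, with BMP-2 in either case.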